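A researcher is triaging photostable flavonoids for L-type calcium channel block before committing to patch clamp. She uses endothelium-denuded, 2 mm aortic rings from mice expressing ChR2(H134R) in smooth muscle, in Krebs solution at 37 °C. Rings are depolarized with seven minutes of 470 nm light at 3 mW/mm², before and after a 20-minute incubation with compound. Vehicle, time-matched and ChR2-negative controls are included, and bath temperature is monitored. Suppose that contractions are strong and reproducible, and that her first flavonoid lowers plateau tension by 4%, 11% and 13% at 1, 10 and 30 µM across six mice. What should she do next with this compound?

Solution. A reduction that levels off near 13% looks like weak activity, but that interpretation requires light-evoked tension to depend mainly on L-type channels. None of the listed controls tests this. They establish that the contraction needs ChR2 and account for solvent, rundown and heating, so those explanations can be set aside.

Optical interference is also an unlikely source of error. The compound is photostable, and any absorption at 470 nm would weaken the stimulus and exaggerate inhibition. It would not hide a good blocker. Endothelial relaxation has been removed by denuding, and twenty minutes should ordinarily let a small flavonoid penetrate the thin mouse aortic wall.

The stimulus itself is harder to dismiss. ChR2(H134R) is a cation channel that admits some calcium along with much sodium. Over seven minutes, direct calcium entry could support contraction, while sodium accumulating in these small cells could reduce or reverse calcium extrusion through the sodium-calcium exchanger. Meanwhile, sustained depolarization partly inactivates L-type channels. A strong, reproducible plateau could therefore be largely independent of the intended target.

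The concentration series fits that possibility. Tripling the dose from 10 to 30 µM adds only two percentage points, which is what nearly complete block of a small L-type component would produce, with half the effect reached at a few micromolar. A feeble partial inhibitor could give the same numbers, and additional mice would not distinguish the two.

She should keep the compound on hold and run the identical light protocol with a fully blocking concentration of an established antagonist, such as 10 µM verapamil, which avoids nifedipine's light sensitivity. If that abolishes most of the plateau, the flavonoid is weak and can be dropped. If it too removes only a small fraction, the assay cannot support rejection and the flavonoid merits patch clamp. The bypass is a substantial risk rather than an established fault, but I am confident that discarding the compound now would be premature.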